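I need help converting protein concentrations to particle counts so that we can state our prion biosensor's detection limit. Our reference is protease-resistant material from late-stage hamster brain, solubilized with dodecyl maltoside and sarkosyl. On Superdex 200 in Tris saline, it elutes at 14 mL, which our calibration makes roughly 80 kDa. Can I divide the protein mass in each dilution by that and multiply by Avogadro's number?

Your reference elutes about where its detergent micelles would. Prions apparently adsorb to columns in detergent-free buffer until those micelles release them, so 80 kDa could inflate your counts severalfold to tens of times. Light scattering may simply measure the micelles too.

Protease-resistant particles from late-stage brain are mostly hundreds of kilodaltons to megadaltons, whereas early-infection or in vitro amplified material can be mainly small oligomers. Laboratories disagree, so check each reference batch.

Sediment the load and peak through velocity gradients with monomer and size standards, including a gradient with detergent. Match sample density to the top layer. Small oligomers will stay high.

For a mass, spin reference and standards without gradients at several forces for equal times. Find each force giving a top-to-bottom supernatant concentration ratio of 0.5, then extrapolate from the standards' fit of log mass against log force. The estimate probably runs low.

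A lower bound on mass gives only an approximate ceiling on counts, and minor oligomers remain possible. For now, state the detection limit as protein mass per volume, with source and disease stage.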